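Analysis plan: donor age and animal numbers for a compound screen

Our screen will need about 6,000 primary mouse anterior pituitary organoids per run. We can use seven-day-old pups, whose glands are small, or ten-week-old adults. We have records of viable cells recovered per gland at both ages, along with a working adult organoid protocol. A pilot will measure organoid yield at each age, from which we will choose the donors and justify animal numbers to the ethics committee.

The animal estimate depends heavily on the pilot's medium. Factor-rich adult medium suppresses neonatal organoid formation, so using it alone could make the ages look alike and greatly overstate the number of pups needed. A reduced medium should give pups a lead of tens of times per cell, with little change in adult yield.

1. We will prepare reduced medium from our supplemented serum-free DMEM/F12 base with RSPO1, EGF, SB202190 and cholera toxin at our established doses. All four are needed. We will omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
2. We will divide at least three independent preparations per age between reduced and complete medium, seeding 10,000 cells per Matrigel dome. All domes will be fed and counted on one schedule, before passaging.
3. We will compare ages within each medium, with reduced medium as the primary comparison. A two-way model with preparation as a random effect will test the age-by-medium interaction.
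4. We will verify that neonatal yield rises and adult yield holds, since an adult decline would inflate the ratio. Organoids must express SOX2 and lack pituitary hormones.
5. We will measure each starting suspension's SOX2-positive fraction, which is higher in pups, and report both organoids per cell seeded and organoids ÷ (cells seeded × SOX2-positive fraction).
6. For each condition, we will calculate donors per run as 6,000 ÷ (viable cells per gland × organoids per cell seeded), rounding up and allowing for variation between preparations. We will then choose age and medium together.

The recipe has little independent confirmation, so the application will use our own pilot yields. If the expected pattern fails, we will omit each factor in turn, looking for gains and losses relative to complete medium. We will keep those whose removal lowers yield and test that combination at both ages, because single omissions can miss redundancy.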